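Would you expect finer powder to make a better bone cement? In premixed magnesium phosphate pastes, which set by taking in water, fine milling can almost abolish the desired mineral, struvite, probably because water struggles to get inside. I mention it because a change that ought to feed a process can, taken far enough, reduce its product. Now to your project.

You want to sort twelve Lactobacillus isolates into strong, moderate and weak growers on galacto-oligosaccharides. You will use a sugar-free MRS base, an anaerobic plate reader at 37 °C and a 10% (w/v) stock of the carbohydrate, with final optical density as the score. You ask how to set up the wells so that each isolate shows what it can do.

You still have to choose a dose, and plenty will feel safe, just as fine powder does. But one extreme setting cannot tell you whether you have overshot. Your cells are the struvite in this comparison, and overshooting would put good isolates in the wrong bin.

A Bifidobacterium infantis strain can lose nearly half its best yield when given the usual 2% of another oligosaccharide, 2′-fucosyllactose. The reason is unknown, so for your lactobacilli I have only a suspicion.

Please settle it first. Give a known utilizer and several isolates 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, keeping inoculum and medium strength constant. Include no-sugar and lactose controls, and follow biological triplicates for 72 hours. Screen near the best concentration and at one other, and titrate every apparently weak or moderate isolate before you label it or put its plateau down to acid.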